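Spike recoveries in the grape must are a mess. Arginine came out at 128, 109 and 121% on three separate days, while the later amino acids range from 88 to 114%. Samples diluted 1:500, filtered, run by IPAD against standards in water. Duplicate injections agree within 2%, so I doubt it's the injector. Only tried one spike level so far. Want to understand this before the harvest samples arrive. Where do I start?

Start with a standard addition series in one must, alongside identical spikes in water. Arginine averages 119%, which suggests a bias, while 88 to 114% for the others looks more like scatter. Duplicate injections don't test the dilution or spiking.

Add roughly 0, 0.5, 1 and 2 times the native arginine to the diluted must, keeping final volumes equal and preparing each in duplicate. Repeat at 1:1000, run everything with fresh standards, and compare slopes. I'd consider these causes, in order:

- The spike may be too small. Must is rich in arginine, and if you add only a fifth of the native amount, 2% error on each measurement becomes about 15 percentage points of recovery. If larger spikes approach 100%, simply spike at one to two times native.

- The matrix may affect response or integration. Arginine elutes near the void on an AminoPac, and your diluted must still holds about 2 mM sugar. Different slopes in must and water, converging at 1:1000, point here, so dilute further. Overlay the traces to check baseline placement too. A constant coeluting peak would cancel out of recovery, though it would still inflate your result.

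- The calibration may be curved. Arginine has a fairly limited linear range by IPAD, so inspect the residuals and narrow the range or fit a quadratic.

- The spike may be stronger than you think. If recovery in water is also high within the linear range, check the pipette and use one stock for spiking and calibration.

For the general scatter, make the dilution in two steps, add norleucine as an internal standard and run a check standard every eight to ten injections to catch electrode drift. I'd aim for 90 to 110% on three days.

If the bias persists, use standard addition, or remove the sugars by cation exchange and recheck recovery. An enzymatic arginine kit makes a good independent check. Unwashed glass vials can also add a peak at arginine's position that grows on standing. It's unlikely to explain your recoveries, but matters more as you dilute, so use polypropylene or check water held in your vials as long as the samples. Freeze aliquots of this must now as a control for every harvest batch.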